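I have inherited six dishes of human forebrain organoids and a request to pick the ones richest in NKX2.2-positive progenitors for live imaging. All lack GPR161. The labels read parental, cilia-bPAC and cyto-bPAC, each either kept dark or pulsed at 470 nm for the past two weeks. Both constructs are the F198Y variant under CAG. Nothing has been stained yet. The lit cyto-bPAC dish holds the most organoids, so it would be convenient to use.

I should rank these dishes by how much cyclase activity they have experienced before thinking about where the enzyme sits. It is tempting to assume that only ciliary cAMP restrains Hedgehog, which would leave the lit cytosolic dish ventral. But prolonged cAMP elevation counteracts GPR161 loss from either compartment, much as forskolin does. That convenient dish has had two weeks of dorsalising treatment.

So I will choose the parental dishes, lit or dark. The dark bPAC dishes are my reserve, as they should have similar or somewhat fewer ventral cells, depending on residual activity. I will skip both lit bPAC dishes.

Before booking the microscope, I will section siblings and count NKX2.2 and NKX2.1, scoring PAX6 separately because it need not mirror them. FOXA2 and GSX2 will help me tell hypothalamus-like tissue from ganglionic eminence.

There is little evidence on how the two constructs compare in strength, and some ventral cells may remain with either. Staining lit and dark siblings from each line will tell me how large the loss is here.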